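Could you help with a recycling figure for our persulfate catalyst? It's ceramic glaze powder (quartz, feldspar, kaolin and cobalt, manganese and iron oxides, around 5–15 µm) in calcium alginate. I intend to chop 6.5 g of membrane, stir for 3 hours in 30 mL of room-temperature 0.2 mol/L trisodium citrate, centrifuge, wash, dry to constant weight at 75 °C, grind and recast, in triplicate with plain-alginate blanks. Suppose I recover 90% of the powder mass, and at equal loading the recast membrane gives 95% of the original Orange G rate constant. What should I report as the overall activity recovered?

The obvious figure is the fraction of powder recovered multiplied by its relative activity: 0.90 × 0.95 = 0.855, or about 86%. Because you compare rate constants at equal loading, the two factors measure separate losses, and nothing is counted twice.

That reading could mislead if much of the recovered mass were undissolved alginate or calcium salts. Assuming that your 6.5 g is wet membrane containing a few percent alginate, it holds roughly 0.2 g of polymer and something like 0.5–1 mmol of calcium. You are supplying 6 mmol of citrate, a comfortable excess that should dissolve chopped gel in three hours and favour soluble calcium complexes. Dense mineral particles of 5–15 µm pellet readily, while dissolved alginate and citrate leave with the supernatant and washes. Your plain-alginate blanks will reveal any residue, and drying to constant weight deals with free water.

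Citrate can also complex cobalt, manganese and iron, but a few hours in a mildly alkaline solution at room temperature should dissolve little of these oxides. Any resulting loss of mass or activity is already included in your two measurements. Likewise, drying at 75 °C is too mild to transform the minerals, and lightly grinding the dried cake mainly separates clumps without making such fine, hard particles much smaller.

The simple calculation therefore holds. Report about 86% overall activity recovered after one cycle, alongside its components of 90% mass recovery and 95% retention of the apparent rate constant at equal loading. Calculate the product for each replicate and give the mean and standard deviation.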